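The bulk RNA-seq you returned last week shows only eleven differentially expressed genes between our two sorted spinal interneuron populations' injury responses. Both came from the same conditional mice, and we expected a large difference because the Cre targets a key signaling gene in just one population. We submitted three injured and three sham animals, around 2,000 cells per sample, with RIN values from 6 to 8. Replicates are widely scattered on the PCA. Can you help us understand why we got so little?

My best bet is that the experiment is underpowered. Comparing injury responses tests an interaction, which needs more replication than a simple comparison, and three scattered replicates will reveal only huge effects. Eleven genes doesn't mean the responses are alike.

I would check these in order:

- Technical noise is likely with 2,000 cells and variable RNA quality. Color the PCA by RIN, sort day, sex and library complexity. If one explains the scatter, add it as a covariate, and drop samples only for clear QC failures.
- The model may ignore pairing. Both populations came from each mouse, so test population by injury while blocking on animal, for example with duplicateCorrelation in limma.
- Sort purity or injury severity may vary. Check population markers, glial transcripts and lesion records for each sample.
- Deletion may be incomplete. Inspect reads over the floxed exon, because whole-gene counts can look normal.

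The quickest test is injured versus sham within each population. Weak responses in both suggest noise, or the wrong time point or segment. Strong, matching responses with confirmed deletion suggest the difference really is small. Ranked gene set testing may still reveal pathway shifts.

If you repeat it, use about six animals per group, balance sort days and sort straight into lysis buffer. Include mice with the gene intact, since cell type and knockout are currently confounded.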